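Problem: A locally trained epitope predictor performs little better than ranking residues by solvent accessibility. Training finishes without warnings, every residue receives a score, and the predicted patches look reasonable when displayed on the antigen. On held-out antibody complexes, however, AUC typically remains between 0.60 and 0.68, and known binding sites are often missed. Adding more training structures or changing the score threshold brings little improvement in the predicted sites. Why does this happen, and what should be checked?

Most likely the model has mainly learned exposure. When buried residues count as negatives, separating surface from core is the easiest way to score well, and epitopes differ only weakly in composition from other surface. The labels are also incomplete, since each complex marks one antibody's footprint and leaves other real epitopes as negatives. An AUC of 0.60 to 0.68 is therefore common without any bug. More structures repeat the same weak signal, and thresholds cannot change the ranking.

First evaluate both model and baseline per antigen, using only residues above about 20% relative accessibility. If both fall towards 0.5, retrain with richer features, such as inverse-folding embeddings, and smooth scores over about 10 Å. Try surface-only training if you only need to rank exposed sites.

If you use amino acid log-odds and judge AUC over all residues, check that the background includes buried residues. Summed log-odds draw much of their power from surface versus core composition, which a separate exposure term may not fully replace. Compare both backgrounds on the same folds, and try wider sums, around 20 Å.

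Next, merge footprints from all complexes of each antigen. If apparent false positives become hits, train on the merged labels, keeping related antigens in the same fold. Inspect five complexes for shifted numbering, and confirm that accessibility was calculated on the biological assembly with the antibody removed.

Finally, run DiscoTope-3.0 on test antigens outside its training set. A clear win points to your features or labels, while a similar score suggests you are near the practical limit. If you need one particular antibody's site, use antibody-antigen modelling supported by competition, mutagenesis or hydrogen exchange data.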